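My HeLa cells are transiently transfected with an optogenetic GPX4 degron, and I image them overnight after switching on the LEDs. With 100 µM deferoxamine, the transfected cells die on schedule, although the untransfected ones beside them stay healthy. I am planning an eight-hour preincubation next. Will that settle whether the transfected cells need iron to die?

No, because deferoxamine gets into cells so slowly that even eight hours can leave them unprotected while spread is blocked. Switch to 100 µM 2,2′-bipyridyl, which passes through membranes. Add it about 30–60 minutes before the LEDs and leave it on, after checking overnight tolerance in darkness. Map transfected cells first, then compare their deaths with those in 0.1% DMSO. Rescue argues for iron dependence despite your earlier result. Other groups' outcomes vary, so confirm the difference by putting both chelators on one plate.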